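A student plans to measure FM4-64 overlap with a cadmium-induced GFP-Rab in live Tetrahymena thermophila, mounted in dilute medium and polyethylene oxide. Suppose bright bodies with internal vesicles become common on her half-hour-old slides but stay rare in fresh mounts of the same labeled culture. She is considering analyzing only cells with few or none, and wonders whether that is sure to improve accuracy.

1. What goes wrong if she accepts every stationary cell?

These apparent multivesicular phagosomes could be counted as endosomes. They lower the share of dye overlapping GFP if they lack the Rab, and can raise it otherwise.

2. Is selection sure to help?

No. It is workable but unproven, and could discard real biology.

3. What should she do?

She should watch the dye channel, log slide age and first try changing slides earlier. Failing that, she should select by a preset rule with GFP hidden, record rejections, and compare overlap with and without affected cells.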